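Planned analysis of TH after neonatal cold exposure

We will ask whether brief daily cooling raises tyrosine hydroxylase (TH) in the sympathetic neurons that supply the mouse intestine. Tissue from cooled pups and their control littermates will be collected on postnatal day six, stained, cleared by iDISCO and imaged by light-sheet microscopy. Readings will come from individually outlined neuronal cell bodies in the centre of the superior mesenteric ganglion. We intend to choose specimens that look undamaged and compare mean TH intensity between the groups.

Specimens will be accepted on their appearance, as proposed. That criterion falls short when TH is averaged over the wall of cleared neonatal mouse ileum, where imaging shows that a normal-looking piece can be missing outer muscle and myenteric plexus, and that axon bundles arriving from the mesentery are very bright. An average over such a piece depends on which structures it happens to contain.

Our readings are taken inside cell bodies in the ganglion. No layer of gut wall contributes to either the signal or the volume, and mesenteric bundles fall outside every outline. Each reading therefore already describes the same anatomical compartment.

Littermates will be stained together and imaged with identical settings. An analyst unaware of treatment will outline the cell bodies, subtract background and calculate mean TH intensity for each cell. These values will be averaged within each animal, since the pup is the experimental unit. We will compare the pup means in a model with treatment as a fixed effect and litter as a block, and report the difference with its 95% confidence interval.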